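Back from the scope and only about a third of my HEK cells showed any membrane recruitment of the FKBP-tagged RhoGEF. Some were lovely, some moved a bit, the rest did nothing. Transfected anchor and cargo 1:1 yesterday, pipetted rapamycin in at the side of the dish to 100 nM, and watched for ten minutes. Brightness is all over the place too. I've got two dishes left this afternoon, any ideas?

My best bet is too little anchor relative to cargo in many cells, compounded by poor mixing.

1. Check the used dish first. Responders scattered among failures suggest expression, while responders concentrated near the addition site suggest mixing.
2. In the next dish, choose cells with dim cargo and, if it's tagged, strong membrane anchor. Excess cargo stays cytoplasmic and hides the rim.
3. Add an equal volume of warm medium containing 200 nM rapamycin, giving a well-mixed 100 nM.
4. Image a middle confocal plane every ten seconds and measure cytoplasmic loss, which reveals subtle recruitment.

If that fails, try a fresh aliquot at 500 nM on the last dish. Next time, transfect 3:1 anchor to cargo by cutting the cargo DNA, which also reduces background RhoGEF activity.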